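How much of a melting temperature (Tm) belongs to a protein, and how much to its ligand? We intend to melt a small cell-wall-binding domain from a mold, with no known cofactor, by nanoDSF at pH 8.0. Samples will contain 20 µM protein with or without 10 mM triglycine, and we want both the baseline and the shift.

Anything preferentially binding folded protein raises Tm, so Tm(untreated) = Tm(own) + contaminant contribution. Untreated melts cannot separate these terms. Chelex lowers the Tm of Trichophaea saccata muramidase's wall-binding domain, probably by removing metal, so check here.

Assuming resin removes that contribution and changes nothing else, Tm(treated) = Tm(own). Therefore, melt untreated samples beside ones whose protein, buffer and ligand are Chelex-treated. Test the assumption: 1 mM pH-matched EDTA should reproduce any drop, and one equivalent of zinc should reverse it. With both confirmed, report Tm(treated) as the baseline and Tm(treated, with ligand) − Tm(treated) as the shift.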